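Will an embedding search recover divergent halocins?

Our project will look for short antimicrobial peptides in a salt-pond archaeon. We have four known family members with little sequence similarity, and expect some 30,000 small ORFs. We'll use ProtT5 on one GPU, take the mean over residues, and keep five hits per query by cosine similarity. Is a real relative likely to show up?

Best answer: It may not. You are judging thousands of candidates with a measure blind to vector size. Where size carries family information, unrelated candidates can win simply by pointing the right way.

That is probably why cosine can overlook microcins with every query in whole-genome ESM-1b searches, though the cause is unproven and labs disagree about the effect. Your peptides and model differ, so treat it as a possible source of false negatives, which could make this archaeon look empty.

Save the vectors unnormalized and compute Manhattan and Euclidean distances as well. Check all three metrics by hiding each known member among the full 30,000 ORFs and querying with the remaining three. Use whichever most reliably returns it in the top five, and don't read a blank cosine list as absence unless cosine passes that test.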